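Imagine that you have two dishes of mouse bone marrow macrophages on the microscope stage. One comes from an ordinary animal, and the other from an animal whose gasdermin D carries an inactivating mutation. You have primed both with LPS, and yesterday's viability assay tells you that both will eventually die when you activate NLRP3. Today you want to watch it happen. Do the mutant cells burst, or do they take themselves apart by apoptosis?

Choose 5 mM ATP as your trigger. Nigericin is tempting because it avoids ATP's receptor-driven blebbing, but it can inflate the mutants, probably osmotically, even while apoptotic caspases are working. Laboratories disagree here, so compare both yourselves, and include ATP with NLRP3 blocked.

Would a glowing caspase-3/7 reporter settle things? No, because pyroptotic cells glow too. Take the time of propidium iodide entry and subtract the time of reporter onset. A gap clearly above the wild-type range, with shrinkage and fragmentation, indicates apoptosis. Swelling with both signals together indicates lysis.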